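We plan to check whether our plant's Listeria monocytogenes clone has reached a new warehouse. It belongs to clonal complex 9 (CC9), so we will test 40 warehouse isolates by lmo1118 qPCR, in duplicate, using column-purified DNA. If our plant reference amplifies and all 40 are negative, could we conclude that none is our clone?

You would be inferring the absence of a whole family from the absence of one feature. A narrow detector gives the same blank for an altered target as for no target. Some peptide antisera, for instance, miss a protein once it carries a fatty acid, possibly through masking, so it appears unexpressed.

Your reference shows only that the marker-bearing form is detectable. Nearly identical members of a CC9 clone can lack lmo1118, and if one of those colonised the warehouse, you would wrongly report no spread.

Rule out only isolates that you can positively place in another complex. Test for your site's usual complexes, commonest first, with cycle threshold cutoffs calibrated on your own positives and negatives at matched DNA input. Treat borderline signals as unassigned. Confirm the species of all unassigned isolates, sequence them, and compare them with your reference across the genome.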